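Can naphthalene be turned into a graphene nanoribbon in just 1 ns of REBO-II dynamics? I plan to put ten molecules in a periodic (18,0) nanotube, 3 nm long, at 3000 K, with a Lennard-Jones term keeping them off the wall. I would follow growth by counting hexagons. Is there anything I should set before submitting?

Yes. Increase the exponent of the attractive C–H term from 1.4344 to 1.54 Å⁻¹ and touch nothing else. Otherwise, bound hydrogen prevents full fusion. This softens an isolated C–H bond to roughly 3.8 eV. Resist going much further, because the useful range is narrow and even 1.55 can produce a cage.

Hexagon counts won't expose a cage, so also measure how far the guest atoms lie, on average, from their best-fit plane. Move up by 0.01 if hydrogen-rich pieces survive, and down by 0.01 if the carbon bunches or curls.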